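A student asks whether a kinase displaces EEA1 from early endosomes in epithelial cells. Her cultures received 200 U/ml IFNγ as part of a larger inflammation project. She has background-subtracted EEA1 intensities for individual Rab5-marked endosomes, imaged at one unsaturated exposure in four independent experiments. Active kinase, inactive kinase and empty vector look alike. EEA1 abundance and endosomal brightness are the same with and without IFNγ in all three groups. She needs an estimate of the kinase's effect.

Take the ratio of mean intensities in the data she already has. The justification follows from how the signal forms.

An endosome carrying N molecules gives a reading I = gN + b, where g reflects staining and exposure and b is background. Subtracting b leaves gN. Because samples processed together share g, dividing the active mean by the control mean cancels it. The fractional loss is therefore R = 1 − (mean active intensity / mean control intensity).

Now consider what sets N. When a cytokine drives production of the target, a large dose may provide enough to swamp the kinase, pushing R toward zero. One must then repeat the comparison near the induction threshold. Here, neither EEA1 supply nor recruitment responds to IFNγ, so lowering the dose would reproduce the same comparison. Nor have the readings been collapsed into positive and negative calls, which would conceal partial losses.

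She should compute R for each experiment and report its mean ± 3.18 × SD/√4, the 95% confidence interval. A narrow interval around zero rules out substantial displacement.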